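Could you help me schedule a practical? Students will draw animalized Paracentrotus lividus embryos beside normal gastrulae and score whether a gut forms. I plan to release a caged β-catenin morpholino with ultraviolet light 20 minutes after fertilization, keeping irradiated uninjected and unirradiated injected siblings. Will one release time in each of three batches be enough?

Ultraviolet damage is the obvious concern, but your irradiated siblings will reveal that. More interesting is the interval before the block, since leftover activity can fully satisfy an undemanding readout. Strong interferon stimulation, for instance, can hide a kinase's inhibition of protein recruitment to parasite vacuoles, possibly because plenty of target escapes it.

Your embryos will indeed make enough β-catenin in 20 minutes to activate skeletogenic genes at roughly control qPCR levels. Demonstrating that those genes depend on it would require blocking before fertilization.

Your students, however, are scoring guts. Endoderm needs about eight hours of translation, and either timing produces similar animalized embryos, so the skeletogenic transcripts cannot change their answer. Schedule the single release for each batch as planned.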